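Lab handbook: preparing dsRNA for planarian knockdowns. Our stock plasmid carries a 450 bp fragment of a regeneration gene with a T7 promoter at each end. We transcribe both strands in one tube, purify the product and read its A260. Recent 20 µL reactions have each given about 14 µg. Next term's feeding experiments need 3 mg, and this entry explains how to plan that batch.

Modest yields like these arise when promoters face each other, probably because opposing polymerases interfere. Outward-facing promoters should give roughly three to seven times more, so rebuild before scaling up.

1. Assemble leftward terminators, target, leftward T7 promoter, a 225 bp spacer, rightward T7 promoter, target and rightward terminators. Use three terminators per end. The polymerases now travel apart.
2. Verify that both targets are present as direct repeats, because inverting one gives only one kind of strand.
3. Linearize in the backbone so the terminators stay attached.
4. Transcribe 250 fmol per 20 µL for two hours at 37°C as a pilot.
5. Digest with DNase and RNase T1, then purify. Terminators give fewer apparent multimers than run-off transcription, provided their single-stranded tails are trimmed.
6. Calculate µg as A260 × 46.5 × dilution factor × mL. Reading earlier would count unpaired RNA.
7. Size the batch from the full-length yield, estimated on a native gel. Few conditions have been tested, so run the old template alongside to confirm the gain.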